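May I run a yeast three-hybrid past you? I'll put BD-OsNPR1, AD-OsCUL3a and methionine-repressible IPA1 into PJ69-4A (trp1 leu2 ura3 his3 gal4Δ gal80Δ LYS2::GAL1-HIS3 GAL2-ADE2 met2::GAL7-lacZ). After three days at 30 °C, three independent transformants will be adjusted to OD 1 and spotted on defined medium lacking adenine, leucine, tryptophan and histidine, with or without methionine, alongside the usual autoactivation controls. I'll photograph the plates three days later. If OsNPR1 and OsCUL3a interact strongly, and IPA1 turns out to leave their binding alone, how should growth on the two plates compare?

I'll trace what has to happen for a spot to appear. OsNPR1 binds OsCUL3a, the reconstituted Gal4 switches on HIS3 and ADE2, and the cell makes histidine and adenine. The plasmids cover leucine and tryptophan. If IPA1 leaves the binding alone, all of that works equally on both plates. But growth also needs methionine, so I have to ask where that comes from when I withhold it to induce IPA1.

Normally, Met2 converts homoserine to O-acetylhomoserine, which takes up sulfide to become homocysteine and then methionine. In this strain, the lacZ reporter sits in that very gene: met2::GAL7-lacZ. The route is broken, making PJ69-4A a methionine auxotroph, and nothing described on the plasmids repairs it.

Could the cells get by anyway? They carry some methionine from the preculture, and a spot at OD 1 is dense enough for a little residual division to leave a faint film. Recycling their stores cannot provide the net supply needed for three days of growth, though, and a defined dropout medium offers no useful substitute. The autoactivation controls won't expose the problem, because they are expected to be blank anyway.

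I therefore expect good growth with methionine and essentially none without it, even though IPA1 does nothing to the interaction. That would look exactly like IPA1 disrupting the binding. I would move the assay into a reporter strain verified to grow without methionine, or restore functional MET2 to this one. I would also spot onto medium lacking only leucine and tryptophan, with and without methionine, and include a version with the third cassette empty. In the present strain, those should also fail without methionine. In a methionine prototroph, a neutral IPA1 should give similar growth on your two selective plates.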